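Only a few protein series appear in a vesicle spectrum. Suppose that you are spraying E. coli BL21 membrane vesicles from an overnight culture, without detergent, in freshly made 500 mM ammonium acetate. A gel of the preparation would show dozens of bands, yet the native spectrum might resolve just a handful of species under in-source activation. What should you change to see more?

Change the spray solution first. Further cleanup is tempting, but these vesicles give far fewer detectable species in bare ammonium acetate than they do with plain glycerol present. The reason is still unsettled. For a 60 μL sample, take 18 μg of vesicle protein, add 12 μL of 25% (v/v) glycerol prepared in 500 mM ammonium acetate, and make up the volume with the same buffer. This gives 5% glycerol and 300 μg/mL protein. Do not desalt again afterwards. Load a fresh emitter and reacquire at your existing settings.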